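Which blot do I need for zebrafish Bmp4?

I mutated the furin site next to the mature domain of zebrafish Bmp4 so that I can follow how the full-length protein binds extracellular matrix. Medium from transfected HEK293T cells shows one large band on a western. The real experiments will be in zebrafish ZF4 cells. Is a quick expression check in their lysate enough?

No, you need to blot ZF4 medium. Your result describes what HEK293T proteases do, and fish cells may cut elsewhere. Human GDF15 shows the danger: its R193A mutant resists processing in SW480 but gives mature-sized protein in Caco-2, perhaps through a second motif at residues 209–212. That route is unproven, and how often other proteins escape is unknown.

Search all of Bmp4, including the mature domain, for two arginines with two residues between them. Work out the possible fragments at 0.11 kDa per residue, plus tags and glycans, and make sure your antibody would see them.

Then run reduced medium from ZF4 cells given empty vector, wild type or mutant, beside the same HEK293T set. Lysate can look unprocessed even when secreted protein is cut. Compare mature / (mature + precursor) between constructs in each host, remembering that matrix-bound precursor pushes this number up.

If a small product remains, try convertase and metalloproteinase inhibitors separately, and test a double mutant, checking that it is secreted. Treat the signal as full-length protein only once cleavage is negligible.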